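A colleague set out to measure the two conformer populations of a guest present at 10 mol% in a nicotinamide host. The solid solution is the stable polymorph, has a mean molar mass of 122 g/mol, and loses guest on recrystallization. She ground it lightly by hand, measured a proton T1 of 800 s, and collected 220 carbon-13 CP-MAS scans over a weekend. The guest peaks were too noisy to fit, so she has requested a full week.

Most people would likewise keep the sample pure and book more time, but a week improves signal-to-noise only about 1.6-fold. The real cost is the 17-minute wait between scans.

She should instead mill the powder vigorously with a paramagnetic salt. After recording a diffraction pattern and reserving some material, she should combine 150 mg with 2.7 mg of anhydrous copper(II) chloride, about 1.6 mol%, and run the ball mill at 30 Hz for half an hour without liquid. A dry additive might seem unable to affect crystal interiors, yet T1 can fall to the order of a second, probably through proton spin diffusion. Sensitivity at fixed time scales as 1/√T1, so the possible gain approaches thirtyfold.

The recipe rests on thin evidence and needs checking on her solid. New reflections, shifted peaks or an amorphous halo would call for gentler milling of another portion. If the pattern holds, she should repeat saturation recovery and acquire overnight with a delay of 1.3 × T1. The fitted populations still need independent support, such as occupancies from an undoped single crystal.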